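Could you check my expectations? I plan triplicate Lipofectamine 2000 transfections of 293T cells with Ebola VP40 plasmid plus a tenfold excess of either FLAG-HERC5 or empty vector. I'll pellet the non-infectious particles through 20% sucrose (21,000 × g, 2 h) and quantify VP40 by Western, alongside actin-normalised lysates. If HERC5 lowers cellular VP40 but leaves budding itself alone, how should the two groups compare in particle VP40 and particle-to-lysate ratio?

Let's draw two boxes, cells and pellet, and ask what each step does to the VP40 in them. We start with the DNA and Lipofectamine. Both groups receive equal amounts, so lipid stress should be similar. The excess HERC5 plasmid could reduce VP40 expression by competing for the expression machinery, which matters for explaining why VP40 falls. It doesn't alter our prediction, since less VP40 with the same budding efficiency still gives proportionally fewer particles.

Lipofectamine can also damage cells, releasing VP40 in debris that might pellet. For that to distort the ratio, leakage would have to rival real budding or differ markedly between groups. VP40 buds efficiently from 293T cells, the usual clarifying spin removes large debris, and the sucrose holds back soluble protein. With healthy monolayers, this should be minor. Similar cell numbers also mean that actin-normalised lysates are a fair partner for pellets from equal volumes of medium.

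Then we have the cushion, spin and tube. A spin at 21,000 × g is gentle compared with ultracentrifugation, but these are large filamentous particles and two hours should recover a useful share. Some will remain above the cushion or stick to the plastic. To mislead us, the fraction lost would have to differ between groups, and unchanged budding gives us little reason to expect different particle sizes or densities. Comparing pellet with pellet and lysate with lysate, within the blot's linear range, cancels those common losses.

So we expect particle VP40 to fall by about the same factor as cellular VP40, with the particle-to-lysate ratio unchanged. If the lysate drops to 30% of the vector control, the pellet should also be near 30%, and the normalised ratio near 1. A weaker pellet band alone would therefore not indicate a budding block, which would require the pellet to fall clearly further than the lysate.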